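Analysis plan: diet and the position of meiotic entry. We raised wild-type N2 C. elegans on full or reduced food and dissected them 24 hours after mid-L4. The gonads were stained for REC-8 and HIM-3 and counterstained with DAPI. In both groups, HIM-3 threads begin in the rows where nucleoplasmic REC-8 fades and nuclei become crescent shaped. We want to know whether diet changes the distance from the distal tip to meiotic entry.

We will score entry with HIM-3, REC-8 and DAPI as usual. HIM-3 can mislead when RNA regulators are missing: gld-1 gls-1 germ cells enter meiosis without detectable HIM-3 and must be scored with phospho-SUN-1, REC-8 and nuclear shape. Our animals are wild type, and all three readouts agree on both diets, so no additional stain is needed. Blind to diet, we will count cell rows from the tip to the point where nucleoplasmic REC-8 drops and HIM-3 appears, then compare the groups using one value per animal.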